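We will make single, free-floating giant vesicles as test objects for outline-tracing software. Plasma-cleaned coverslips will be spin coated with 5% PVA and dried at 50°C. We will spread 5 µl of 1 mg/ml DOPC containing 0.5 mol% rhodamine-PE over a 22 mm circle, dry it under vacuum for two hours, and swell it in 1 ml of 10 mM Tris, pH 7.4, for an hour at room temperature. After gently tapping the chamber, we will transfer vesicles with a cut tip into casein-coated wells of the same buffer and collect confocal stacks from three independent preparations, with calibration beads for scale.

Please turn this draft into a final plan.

The lipid dose looks small but is adequate. Five micrograms of DOPC is about 6 nmol, enough for 13 cm² of bilayer, or three to four layers over the circle. That should swell well on PVA in dilute Tris. DOPC is fluid at room temperature, the dye level is ordinary, and traces of PVA in the membrane should hardly affect an outline.

The weakness is having identical buffer inside and outside, which leaves the vesicles almost neutrally buoyant. The film could make at most a million vesicles of 20 µm diameter. If a few percent are recovered, which is only a guess, a field 200 µm wide and 50 µm deep would contain one less than a tenth of the time. Those found would also move. Diffusion alone shifts such a vesicle about 1 µm during a 30 second stack, and slight convection could carry it much further. That is several pixels, so the software could be blamed for distortions introduced during acquisition.

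A small density difference should help considerably. With 100 mM sucrose inside and glucose outside, these vesicles would sink at about 1 µm per second and collect within an hour or so just above the casein, still unattached, where flow and diffusion are slower. Floppy ones could sag, but a slightly hypotonic exterior should keep most of them round. Tethering would hold them more firmly, at the cost of the free contour you want.

For the final plan, coat, spread and dry as drafted, then swell for an hour in 1 ml of the Tris buffer containing 100 mM sucrose. Tap, and transfer about 50 µl with a cut tip into casein-coated wells holding 200 µl of Tris with 95 mM glucose, about 3 mm deep. Cover and leave for an hour to settle. Image isolated vesicles with tightly cropped stacks lasting only a few seconds, keeping the calibration beads and three independent preparations.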